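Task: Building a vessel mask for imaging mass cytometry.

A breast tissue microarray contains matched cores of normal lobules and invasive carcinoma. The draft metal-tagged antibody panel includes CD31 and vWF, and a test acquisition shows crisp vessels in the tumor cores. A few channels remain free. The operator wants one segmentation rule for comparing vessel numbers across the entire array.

Risk: The mask may selectively lose normal vessels. Carcinoma vessels typically carry CD31 and lack CD36, but a majority of lobular capillaries can register CD36 with neither CD31 nor vWF.

Fix: Assign CD36 a free channel and segment on CD31 or CD36, counting each vessel once. Remove adipocytes, and confirm CD36-only objects through surrounding laminin and continuity with CD31-positive vessels.

Check: This pattern has not appeared uniformly across laboratories, and sensitivity varies by platform. Measure the CD36-only fraction in normal and tumor test cores before acquiring the array.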